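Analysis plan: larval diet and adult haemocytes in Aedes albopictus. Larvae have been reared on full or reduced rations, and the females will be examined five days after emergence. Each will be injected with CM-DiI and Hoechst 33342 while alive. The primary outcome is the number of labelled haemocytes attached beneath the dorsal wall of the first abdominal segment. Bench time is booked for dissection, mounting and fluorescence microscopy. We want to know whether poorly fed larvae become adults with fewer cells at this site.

The first abdominal segment borders the flight muscles. Fibres torn by dissection take up CM-DiI and hide nearby haemocytes, so mounted body walls would give undercounts.

We will therefore cold-anaesthetise each labelled female, restrain her uncut with wings aside, and count through the dorsal cuticle within fixed boundaries. Diets will be compared on these intact counts, after checking visibility in both groups.

Because the size of the loss is uncertain, we will then dissect a subset, recount, calculate intact minus dissected for each female, and record any newly fluorescent muscle.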